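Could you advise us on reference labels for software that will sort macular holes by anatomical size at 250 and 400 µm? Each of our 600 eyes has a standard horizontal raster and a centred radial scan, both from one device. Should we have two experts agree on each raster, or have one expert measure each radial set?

Notice that your two experts would be looking at the same slices, all cut one way. Consensus reduces the errors that readers make separately. It cannot recover the length of a shape whose long axis was never in the picture.

Your pair could thus agree closely on an undersized hole. The software would learn their answer, and would score well against test labels with the same fault.

Use the radial sets. Minimum linear diameter is the smallest gap over depth, taken in the meridian where the hole is widest, and roughly three quarters of those meridians aren't horizontal. Standard rasters average 45 to 50 µm low, enough to mislabel perhaps one hole in five. Have your expert pick the widest section at 1:1 µm and measure its waist parallel to the pigment epithelium. Check precision with masked repeats some weeks later, expecting repeatability of about 25 µm.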